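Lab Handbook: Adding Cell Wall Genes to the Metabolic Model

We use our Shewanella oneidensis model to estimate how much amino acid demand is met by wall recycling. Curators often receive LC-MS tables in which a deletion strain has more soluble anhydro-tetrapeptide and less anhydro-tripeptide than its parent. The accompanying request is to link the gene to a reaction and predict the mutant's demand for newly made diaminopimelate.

1. Leave reaction and compartment unassigned initially. Turnover fragments reflect the wall's composition, so losing either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase can produce this table. Wrongly choosing the latter blocks a working recycling route in the simulation.

2. Quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide from the raw files. Accumulating tetrapeptide precursor with falling pentapeptide supports carboxypeptidase loss, because Mpl reuses untrimmed stems. Your model would then need that reuse too.

3. Request muramidase profiles of both strains' sacculi. Loss of 3-3 links, tripeptide stems and glycine-exchanged stems identifies a transpeptidase, since these are its products.

4. Request cell and supernatant measurements with ampG deleted from both strains. Blocking import should erase an anhydro-tetrapeptide difference that arises in the cytoplasm.

5. Confirm location and activity with signal-peptide prediction, a functional fusion and purified protein, because metabolite evidence is indirect.

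6. Run the prediction once the evidence agrees, and otherwise present both scenarios. These signatures have had little testing across species, and redundant enzymes can mask them.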